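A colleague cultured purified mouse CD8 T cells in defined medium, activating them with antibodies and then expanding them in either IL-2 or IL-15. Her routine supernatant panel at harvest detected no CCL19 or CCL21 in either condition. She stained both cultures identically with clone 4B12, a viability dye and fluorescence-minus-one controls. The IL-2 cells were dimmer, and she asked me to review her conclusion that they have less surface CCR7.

Her reading is sound. Dim 4B12 staining can mislead when cells come from chemokine-rich surroundings, because bound ligand, particularly CCL19, can hide receptor that is still on the surface. That situation calls for paired acid-washed and mock-washed aliquots, plus a cold ligand-loading check, since the effect varies between labs. Here, neither culture contained detectable CCR7 ligand, so stripping would only stress the cells. She should gate on live CD8 cells, compare background-subtracted median fluorescence across independent cultures, and report lower surface CCR7 with IL-2.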